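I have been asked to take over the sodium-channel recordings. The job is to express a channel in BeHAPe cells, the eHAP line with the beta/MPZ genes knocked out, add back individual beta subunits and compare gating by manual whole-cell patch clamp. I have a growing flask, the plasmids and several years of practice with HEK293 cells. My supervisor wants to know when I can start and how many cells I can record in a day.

I cannot start this week, because the medium takes longer than that. My reflex would be to break up a pellet in fresh medium, but both the medium and the shear cause blebs in these cells, and blebs can rule out a gigaseal. Restoring beta subunits does not help, so every group needs the same care.

Today I will seed a flask in IMDM with 10% serum. A week after it becomes confluent, I will put the medium through a 0.22 µm filter and save it at 4°C. Collecting it earlier would be an untested gamble. Meanwhile, I can sort spontaneous diploids by forward and side scatter, since bigger cells are easier targets. I must skip Hoechst, which poisons them.

I will then reverse-transfect with GFP, counting on about three cells in ten. After 24 hours I will detach with Versene, wash in my conditioned medium and resuspend in it too. Here I have to restrain my thumb. The suspension goes directly through 10 µm nylon, followed by very little gentle pipetting. Our 40 µm strainers would let clusters by.

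I will plate thinly, still in conditioned medium, at several dilutions in 35 mm culture plastic. Glass would need testing. Recording comes 12–16 hours later, or 24 at the outside, which keeps me 36–48 hours from transfection.

Each dish lasts around 30 minutes in bath, including any drug application, so I will switch them over individually and budget one cell apiece. I want smooth cells with matching fluorescence, which means giving up current density as a trafficking measure. For NaV1.5, I need 1.5–2 MΩ pipettes, 5–10 pF cells, 1–12 nA currents, access below 6 MΩ and compensation above 90%.

I will quote a daily yield only after a pilot, since all this is one group's qualitative experience and some blebbing will remain. If I see it everywhere, I will review medium, pipetting and bath time first.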